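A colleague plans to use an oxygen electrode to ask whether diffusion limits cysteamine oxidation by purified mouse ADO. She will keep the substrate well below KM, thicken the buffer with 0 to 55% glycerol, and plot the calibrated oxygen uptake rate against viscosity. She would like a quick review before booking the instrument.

Most people would reach for glycerol as an inert thickener, but it activates this reaction. At 55%, expect roughly sevenfold faster turnover with dilute cysteamine and 2.5-fold at saturation. Sucrose, PEG-200 and bovine serum albumin all inhibit, so viscosity alone cannot account for the response, and her plot would not isolate diffusion.

She should measure initial hypotaurine formation in triplicate across the series, with enzyme-free blanks and glycerol-matched standards. I recommend running it as an activation curve, then fixing glycerol at 55% for comparisons that need high activity.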